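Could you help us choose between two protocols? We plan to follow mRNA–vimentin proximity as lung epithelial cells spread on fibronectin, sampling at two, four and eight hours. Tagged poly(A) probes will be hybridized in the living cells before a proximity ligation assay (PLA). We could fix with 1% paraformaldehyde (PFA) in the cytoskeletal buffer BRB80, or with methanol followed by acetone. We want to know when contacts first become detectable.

Start from the order of your steps. The RNA is labeled before fixation, while the protein must be recognized afterwards, and a reaction must then join the two detection reagents. Preservation chosen for the finished step can compromise those still to come, and ordinary staining need not reveal it.

PFA appeals because it is expected to hold RNA in place, and BRB80 seems to look after the filaments. Yet that combination gives less mRNA–vimentin PLA signal than the solvents do. Crosslinking may limit antibody access or the reaction itself, but the cause is unconfirmed. If early contacts are few, an undercount could bury them in background and make their onset seem late.

Take your second option. Let the cells recover for 15 minutes after probe delivery, then give them 10 minutes of methanol and 2 minutes of acetone, both conventionally at −20 °C. Probe signal shows no detectable loss. The evidence across antibodies and cell lines is thin, so first compare both methods at one time point, on about 30 cells each, and repeat it. Confirm that probe volume holds, and let specific PLA signal decide, since vimentin staining can look identical.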